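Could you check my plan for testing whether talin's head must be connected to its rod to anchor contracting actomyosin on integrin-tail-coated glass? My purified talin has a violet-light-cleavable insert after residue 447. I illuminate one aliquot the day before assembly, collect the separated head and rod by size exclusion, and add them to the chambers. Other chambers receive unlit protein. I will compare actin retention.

Go ahead with your cleavable construct. Inserts such as PhoCl become a problem when an experiment relies on tension to separate the fragments within seconds or minutes of illumination. That situation calls for AsLOV2-Zdk2, preferably V416L, with weak 458 nm pulses. Your fragments are already separated before they meet any load, so release speed cannot affect the comparison.

Match molar concentrations, check the fractions on a gel, and include noncleavable talin given the same illumination to control for light damage. Then compare retained actin across independently prepared chambers as planned.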